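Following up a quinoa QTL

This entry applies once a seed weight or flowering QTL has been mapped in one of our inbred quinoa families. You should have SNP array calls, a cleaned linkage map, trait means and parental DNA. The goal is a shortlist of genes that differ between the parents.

1. Reopen the unfiltered calls in physical order. Cleaning removes the probes that expose a missing segment, while survivors may read the other subgenome and still segregate 1:1.
2. Flag adjacent markers that fail in one parent and the same half of the family, even if good markers interrupt them. Shared failure suggests inherited loss, whereas scattered failure suggests poor DNA or probe mismatches.
3. Compare trait means for lines with and without the block, to see whether it tracks the QTL.
4. Amplify both homoeologues with one primer pair, spanning bases that distinguish them, and Sanger sequence each parent. Double peaks indicate both copies, and only one subgenome's bases suggest loss. An empty lane from copy-specific primers could just be failed PCR.
5. Check suspected losses with roughly tenfold long-read coverage, excluding secondary alignments. Relative depths near zero here and two at the homoeologue indicate replacement, while zero and one indicate deletion.
6. Compare alleles as usual if neighbouring calls and both depths are normal. How often good markers hide losses is unknown, so judge each locus separately.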